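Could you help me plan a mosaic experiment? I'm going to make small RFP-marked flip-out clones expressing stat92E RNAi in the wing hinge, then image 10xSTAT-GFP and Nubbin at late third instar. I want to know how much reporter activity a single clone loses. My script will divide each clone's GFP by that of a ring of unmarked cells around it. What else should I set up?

Set up separate discs with hairpin-free clones, induced and imaged identically. Knockdown across the anterior compartment raises Unpaired expression and boosts signalling in untargeted cells. If your rings respond similarly, they will inflate the loss, though this is untested for small clones. Normalize both clones and rings to matching hinge positions in the control discs. If the rings are brighter or show ectopic Nubbin, drop them as a baseline and try truncated Dome (UAS-domeΔCYT) first, confirming that the reporter falls. If they match the controls, use your ring ratio for that driver and stage.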